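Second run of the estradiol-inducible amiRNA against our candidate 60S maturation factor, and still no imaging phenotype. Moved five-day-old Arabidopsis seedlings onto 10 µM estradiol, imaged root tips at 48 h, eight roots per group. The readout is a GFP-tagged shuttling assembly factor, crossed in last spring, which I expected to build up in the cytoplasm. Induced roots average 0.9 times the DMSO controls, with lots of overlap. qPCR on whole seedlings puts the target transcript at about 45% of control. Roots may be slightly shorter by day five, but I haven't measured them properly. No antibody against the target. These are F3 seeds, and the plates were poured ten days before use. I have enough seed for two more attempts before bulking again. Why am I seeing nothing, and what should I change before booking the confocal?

My best bet is that the knockdown is too weak. A transcript level of 45% is roughly what a heterozygote has, and many maturation factors tolerate that. Whole seedlings may also misrepresent the root tip, so I'd spend one seed batch on establishing depletion and save the other for imaging.

Pour plates the day before with 20 µM estradiol from fresh stock, added to cooled agar and stored dark, since ten-day-old plates may have lost potency. Check that the F3 family is homozygous for the amiRNA, because segregation or silencing after the cross could give you a mixture of responders and nonresponders. Include the parental amiRNA line and DMSO controls. Mark root tip positions at transfer, scan daily for five days, and collect tips for qPCR at two and four days, using primers spanning the cleavage site. Put some uninduced siblings on soil now so bulking is under way.

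If only some roots slow down, genotype them alongside the unaffected ones. If the parent responds better than the cross, choose another F3 family. If both stay near 45%, move to a new amiRNA or inducible CRISPR.

Check your DMSO images now too. If the cytoplasm already rivals the nucleolus, as with tagged RPL24C, its signal may stay flat or fall despite blocked release. You would then need a normally nucleolar reporter whose release depends on your step, such as YFP-NOG1-1 for RPL24C removal.

Timing is the next suspect, because existing protein must decay or be diluted, and your possible day-five phenotype suggests 48 hours is early. Book the confocal once tips fall below roughly 25% of control, and image just as growth begins to slow, probably at 72 to 96 hours. Use about 15 roots per group and measure background-subtracted cytoplasmic intensity plus the cytoplasmic to nuclear ratio. The ratio helps when lower reporter expression hides redistribution, though nuclear loss alone also raises it. Try that on your existing images too.

If knockdown is strong and growth slows but both measures stay flat, suspect the reporter. Excess fusion or free GFP can swamp the bound pool, so check for cleavage on an anti-GFP blot and favour a dim line. Its recycling may also be independent of your candidate. In that case, fall back on polysome profiles, looking for altered 60S and half-mers.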